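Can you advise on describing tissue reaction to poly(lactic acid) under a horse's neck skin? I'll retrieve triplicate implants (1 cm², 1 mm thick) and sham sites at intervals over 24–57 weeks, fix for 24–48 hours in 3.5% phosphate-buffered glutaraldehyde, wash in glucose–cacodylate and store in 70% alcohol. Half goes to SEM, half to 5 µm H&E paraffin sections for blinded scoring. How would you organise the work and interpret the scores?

The first comparison is between fixative supply and demand. Glutaraldehyde at 3.5% is about 0.35 M, so twenty volumes provide roughly 7 mmol per gram of tissue, against a few tenths of a millimole of reactive amines. Penetration is tighter, at roughly 2–3 mm in a day, but comfortably covers a capsule a few hundred micrometres thick once the specimen is trimmed.

Glutaraldehyde also makes paraffin blocks harder and staining more eosinophilic than formalin does. To alter the scores, it would have to obscure nuclei or capsule boundaries. That is unlikely after 24–48 hours, and the shams receive the same treatment.

The polymer changes on a different timescale. A 1 mm PLA plate often takes a year or more to resorb, so much should remain, whereas hours in clearing solvent and wax near 60°C can soften or extract it, and sectioning can dislodge it. The fixed surrounding tissue remains scorable, but an empty cavity is not evidence of resorption.

The plan is suitable for describing tissue reaction. Each implant should be removed with its capsule, trimmed to 3–4 mm slices, fixed promptly and divided for SEM and perpendicular paraffin sections. Capsule thickness should be measured, and neutrophils, lymphocytes, macrophages, giant cells, vessels and necrosis scored separately against time-matched shams. A thin, maturing capsule with a few macrophages and giant cells is the likeliest finding and indicates a mild foreign-body response. A late macrophage rise alongside erosion on SEM suggests degradation, while persistent neutrophils or necrosis suggest infection or poor tolerance.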